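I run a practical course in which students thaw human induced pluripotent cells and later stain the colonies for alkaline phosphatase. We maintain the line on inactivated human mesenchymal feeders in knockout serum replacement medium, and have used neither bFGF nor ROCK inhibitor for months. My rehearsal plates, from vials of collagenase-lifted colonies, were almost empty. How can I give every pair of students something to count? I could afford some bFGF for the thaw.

Save your money and change what goes into the vials. With your feeders, cells frozen singly after Accutase can produce more colonies than the clumps we are usually taught to protect. Added bFGF works against them: even without freezing, 4 ng/ml can cost half or more of single-cell colonies. Leave it out for the whole recovery, because a two-day delay only partly helps.

Wash each well of your six-well plate with PBS and warm it with 1 ml of Accutase at 37°C. Nine minutes is an unoptimized starting point, so watch for easy dispersal. Pipette to single cells, add 4 ml of medium, strain, and count. Spin for five minutes at 200 × g, then freeze each well as one vial in your usual DMSO mixture.

The size of the benefit is uncertain, so rehearse beside matched clump vials. Seed three wells of fresh mesenchymal feeders per preparation, each with one-twelfth of a vial. Around day 12, multiply the mean number of stained, undifferentiated colonies by twelve to obtain colonies per vial. Confirm markers and karyotype before preparing the class stock.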